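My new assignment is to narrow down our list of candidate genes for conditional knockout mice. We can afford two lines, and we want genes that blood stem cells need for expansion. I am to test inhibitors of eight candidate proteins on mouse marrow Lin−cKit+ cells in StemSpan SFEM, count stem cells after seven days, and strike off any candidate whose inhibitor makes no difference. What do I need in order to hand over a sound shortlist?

The risky step is striking things off. A clear loss in SFEM is usable, but an unchanged count could hide something large. APEX1 redox inhibitors are the known case: they look inactive in SFEM, even at increased doses, while removing about half the seven-day phenotypic stem cell yield in polyvinyl alcohol (PVA) medium. That isn't established for my eight targets, so I need a small check on each negative.

I'll budget cells for a second round. Every compound that does nothing goes into albumin-free PVA and SFEM side by side, with each donor supplying vehicle and drug wells in both. I'll include 5 µM E3330 in PVA as a positive control and keep all drugs topped up at medium changes.

I want absolute Lin−Sca-1+cKit+CD150+CD48− counts relative to vehicle, because frequencies could disguise a loss.

If a compound lowers the PVA count at a minimally toxic dose, its target stays on the list and I'll confirm it with another inhibitor. If it does nothing in either medium while E3330 works, I'll move that candidate to the bottom.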